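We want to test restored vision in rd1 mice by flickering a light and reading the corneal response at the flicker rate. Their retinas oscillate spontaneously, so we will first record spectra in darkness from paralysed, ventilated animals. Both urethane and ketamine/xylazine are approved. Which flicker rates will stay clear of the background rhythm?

Most people would start with urethane for its long action. But the rhythm comes from coupled bipolar and AII amacrine cells, so drugs acting on their conductances can reshape it. A peak with centre f and half-maximum width w occupies f ± w/2. Urethane gives roughly 7.5 ± 0.5 Hz, making 12 Hz look clear. Ketamine/xylazine, even with paralysis, gives roughly 12 ± 2.5 Hz, consistent in frequency with isolated retina. Therefore measure under ketamine/xylazine and flicker well outside that band. Evidence is limited, so check each animal's dark spectrum.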